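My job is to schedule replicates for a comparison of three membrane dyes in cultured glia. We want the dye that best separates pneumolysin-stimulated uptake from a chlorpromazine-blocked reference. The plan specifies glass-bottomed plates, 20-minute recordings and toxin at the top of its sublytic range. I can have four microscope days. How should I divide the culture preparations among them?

Every comparison rests on the blocked reference, and those wells receive two treatments at a dose chosen for just one. Tolerance needn't carry over like that. A second agent can turn a manageable stress into an injury, and repeating the experiment only repeats the injury.

Here chlorpromazine is that second agent. It suppresses uptake in glia when pneumolysin is low, but with more toxin it raises cytotoxicity and the suppression vanishes. Perhaps dye leaks in, or perhaps repair draws membrane inward; the mechanism isn't established. My reference could be as bright as my stimulated wells, and I'd spend four days rejecting perfectly good dyes.

So day one goes to finding a dose. I'll use the planned toxin concentration, a half, a quarter and an eighth, each with vehicle, drug-only, toxin-only and combined wells. In all of them I'll count propidium iodide-positive cells over total cells within the 20 minutes. I need clear stimulation, less than about 5% permeabilization, and no extra damage from chlorpromazine. Failing that, I'll change inhibitors.

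The other three days can each take one independent preparation, with all three dyes side by side. I'll keep the damage counts throughout, and repeat at lower toxin any run whose reference wells show added injury.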